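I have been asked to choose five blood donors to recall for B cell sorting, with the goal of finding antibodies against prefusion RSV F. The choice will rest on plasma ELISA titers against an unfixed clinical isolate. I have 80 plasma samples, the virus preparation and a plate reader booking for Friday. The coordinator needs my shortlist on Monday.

My shortlist depends on the plates still displaying prefusion F. Refrigerating them from Thursday could remove much of it while sparing total F, since many isolates tolerate 4 °C worse than 20 °C. I might then recall the wrong donors. I will coat briefly at 20 °C on Friday and continue immediately. Plate-bound behavior is uncertain, so I will compare P/(P + T) with its fresh baseline, where P and T are background-subtracted signals from prefusion-specific AM22 and conformation-independent palivizumab. I will refrigerate only once this isolate has proved tolerant.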